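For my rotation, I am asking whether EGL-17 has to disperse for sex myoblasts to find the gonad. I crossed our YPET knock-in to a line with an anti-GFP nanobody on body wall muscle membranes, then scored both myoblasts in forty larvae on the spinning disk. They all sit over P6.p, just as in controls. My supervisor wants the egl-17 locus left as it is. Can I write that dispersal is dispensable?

You cannot conclude that yet, because you have not shown that the nanobody removed anything. Success with Wnt and a suitable tag do not ensure that it catches EGL-17::YPET, and this particular pairing is known to fail.

Let the natural receptor do the catching. Insert Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH in single copy at a safe harbour and cross it to your knock-in, with a myoblast membrane marker. Use 5A, since 5B mediates LET-756 signalling.

Before scoring, look for ligand on muscles beside the source cells, present only in sink animals. Remove gut autofluorescence using a channel with 445 nm excitation and emission near 642 nm. This also checks that capture, established with mNeonGreen, holds for YPET. Make sure the muscles look normal.

Once vulval staging shows that migration should be over, expect around half the myoblasts to miss their position, mainly by stopping posteriorly. The others may simply have received enough ligand. Test for depletion by comparing their fluorescence with that of correctly positioned, stage-matched control cells, using a Mann–Whitney test.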